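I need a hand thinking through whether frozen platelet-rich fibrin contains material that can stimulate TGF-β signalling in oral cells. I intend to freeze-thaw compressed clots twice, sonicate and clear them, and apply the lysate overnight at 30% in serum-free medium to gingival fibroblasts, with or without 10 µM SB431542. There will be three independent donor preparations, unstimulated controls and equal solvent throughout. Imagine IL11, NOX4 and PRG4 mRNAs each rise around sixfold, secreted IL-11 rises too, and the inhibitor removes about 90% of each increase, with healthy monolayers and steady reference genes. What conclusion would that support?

I start with what the lysate should contain. Platelets store abundant TGF-β1, and freeze-thawing and sonication should release it from the clot. Much is latent, but only a small fraction needs to be active, or activated by the cells, to signal. IL11, NOX4 and PRG4 are all TGF-β-responsive in fibroblasts, and the secreted IL-11 shows that the response reaches protein.

Could SB431542 be suppressing these genes through some unrelated target? At 10 µM it can affect a few other kinases, but to mislead me, that activity would have to remove most of the induction of three different TGF-β targets while sparing the monolayers and reference genes. This is a standard concentration for blocking the TGF-β type I receptor, ALK5, and the stimulus is a rich source of TGF-β, so I find an off-target explanation unlikely. Matched solvent and healthy cells also argue against vehicle effects or general toxicity.

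I also wonder about ligand identity, because the inhibitor blocks ALK4 and ALK7 too, which carry activin and related signals. Those ligands would have to drive most of the response to change my reading, and given how much TGF-β1 platelets hold, I expect a minor contribution at most. A neutralising antibody would matter if you wanted to name the ligand definitively, but your question about pathway activity doesn't require it.

I would conclude that frozen platelet-rich fibrin contains extractable material that stimulates TGF-β signalling in cultured gingival fibroblasts. The roughly sixfold gene induction and the increased IL-11 secretion depend largely on SB431542-sensitive type I receptor kinase activity, most likely through platelet-derived TGF-β acting on ALK5.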